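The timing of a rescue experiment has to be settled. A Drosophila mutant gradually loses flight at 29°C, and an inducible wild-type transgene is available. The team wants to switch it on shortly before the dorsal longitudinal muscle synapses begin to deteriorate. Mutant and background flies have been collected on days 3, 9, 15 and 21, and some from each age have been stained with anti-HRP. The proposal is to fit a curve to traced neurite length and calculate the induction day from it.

The only label in this time course is a membrane label. What it can reveal follows from dividing traced length into two parts, L = S + E, where S carries intact synapses and E does not.

Deterioration converts S into E, leaving L unchanged. Growth raises L, and only physical loss of neurite lowers it. Thus L can stay flat or climb throughout synaptic decline, as it often does in such mutants, and a downturn may come late or never.

Dating the decline requires separating boutons that retain synaptic proteins from those that do not. Co-stain the remaining flies for HRP, Synapsin and dPak, and image equal volumes of the same fiber. Count N boutons by HRP alone, so that N includes marker-negative ones. Count P above a threshold fixed from young controls. Retention for each marker is then 100 × P / N.

Using genotype-by-age contrasts, find the first interval in which retention drops more than in the background, and induce before it begins. Intermediate ages are poorly characterized, so pilot that timing alongside flight tests.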